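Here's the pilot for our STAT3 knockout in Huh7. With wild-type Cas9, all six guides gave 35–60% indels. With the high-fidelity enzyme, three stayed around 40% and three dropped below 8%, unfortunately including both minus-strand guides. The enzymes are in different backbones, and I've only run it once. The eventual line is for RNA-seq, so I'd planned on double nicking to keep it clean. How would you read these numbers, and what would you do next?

This looks like guide-dependent sensitivity to the high-fidelity enzyme. All six guides work, and three holding at 40% argues against a faulty backbone, although lower expression could penalise marginal guides. Strand itself shouldn't matter.

Keep both minus-strand guides and test them directly in pairs. A guide that is weak with a high-fidelity nuclease can work well with the matching D10A nickase, perhaps because nicking needs only the HNH domain or because a strong partner compensates. Rescue isn't guaranteed.

1. Choose the nickase first. If your enzyme is eSpCas9(1.1) or Sniper, use its D10A version. HF1 and evoCas9 make weaker nickases, so I'd use eSpCas9(1.1)-D10A instead.
2. Check pair geometry. You need opposite strands, PAMs facing outwards and nicks up to about 100 bp apart, ideally 40 to 70. Design new partners if none fit.
3. Test each minus-strand guide with every partner that fits, in triplicate, with ordinary D10A and a non-targeting control alongside. Measure transfection efficiency and sequence after three to five days. A Cas9 blot will reveal any large expression difference.
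4. Check the spacers' 5' ends. An extra or mismatched G added for U6 often impairs high-fidelity nucleases, but switch to perfectly matched 20-nt spacers or synthetic guides only if the pairs are also weak.

If no pair reaches about 30% with either nickase, use two of your good high-fidelity guides separately with that nuclease. That is also a sound first choice if time is short.

For RNA-seq, Huh7 clonal variation probably matters more than off-target editing. Use at least three knockout clones across two designs with similarly handled controls, or highly edited pools. Confirm loss of STAT3 protein and a blunted SOCS3 response to IL-6 before making libraries.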